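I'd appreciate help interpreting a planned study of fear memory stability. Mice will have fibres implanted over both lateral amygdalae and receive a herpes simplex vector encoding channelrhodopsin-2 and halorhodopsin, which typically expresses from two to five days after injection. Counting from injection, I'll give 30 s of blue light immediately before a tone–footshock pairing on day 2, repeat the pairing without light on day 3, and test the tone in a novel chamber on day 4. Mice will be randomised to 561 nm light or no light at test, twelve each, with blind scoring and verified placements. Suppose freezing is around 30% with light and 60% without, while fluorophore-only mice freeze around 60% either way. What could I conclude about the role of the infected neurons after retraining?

The first thing I'd check is whether the opsin is still working when you need it. Blue light on day 2 and silencing on day 4 both fall inside the stated expression window. Fading expression would also tend to hide an effect, so it could not explain a fall from 60% to 30% freezing.

Next, the light itself might disturb freezing through heating or visual distraction. That would have to account for about 30 percentage points, yet your fluorophore-only mice show no change under the same illumination. Incidental activation of channelrhodopsin-2 is also unlikely to matter, because it responds very weakly at 561 nm.

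The remaining question is whether silencing any similar number of lateral amygdala neurons would do the same. If infection is sparse, as is usual with this vector, a random set should contain only a small share of the memory's neurons, and losing it is unlikely to halve freezing. Exciting the cells just before training gives them a competitive advantage for recruitment, which is the more plausible explanation. An opsin group given no blue light would establish that directly, but you need it only to claim that the stimulation caused their recruitment.

You could therefore conclude that activity in the infected neurons is still needed for full expression of the tone memory one day after retraining. The second pairing did not make them dispensable, which fits the original ensemble continuing to support recall. The remaining 30% freezing could reflect incomplete silencing, uninfected memory neurons or baseline freezing, so it does not show that retraining recruited new cells. To say whether their contribution grew or shrank with retraining, you would need a once-trained group tested on the same day.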